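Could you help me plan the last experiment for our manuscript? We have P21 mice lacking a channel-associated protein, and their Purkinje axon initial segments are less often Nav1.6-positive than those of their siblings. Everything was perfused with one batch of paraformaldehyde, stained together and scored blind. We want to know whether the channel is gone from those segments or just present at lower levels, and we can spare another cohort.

Possibly neither is true. Even with matched, blinded processing, paraformaldehyde or a weak antibody can create a genotype gap that better detection erases. Hold both claims and use that cohort to restain.

1. Perfuse and postfix with glyoxal (3%, with 0.75% acetic acid and 20% ethanol, at pH 5.0).
2. Pilot Nav1.6 antibodies until virtually all sibling segments label, since glyoxal's benefit alone is unproven.
3. Confirm Kv1.2-positive pinceaux in both groups and use them to find segments, avoiding the granule layer's dense ankyrin-G signal.
4. Compare each animal's percentage of positive segments.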